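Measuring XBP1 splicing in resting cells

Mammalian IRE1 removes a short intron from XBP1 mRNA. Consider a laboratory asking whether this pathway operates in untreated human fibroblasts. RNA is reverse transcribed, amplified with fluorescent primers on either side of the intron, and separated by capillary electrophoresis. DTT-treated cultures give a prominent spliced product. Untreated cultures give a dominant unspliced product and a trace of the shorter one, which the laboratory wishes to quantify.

The customary calculation divides the spliced peak by the total, which assumes that every short product came from spliced RNA. In plant bZIP60, PCR across a similar double hairpin makes spliced-size product from unspliced template. Whether XBP1 does so must be checked, and template-free blanks cannot tell.

Amplify replicate genomic DNA alongside the samples, matching amplicon, unspliced input, reagents, cycling and capillary run. Then test linearity by dilution. If both peaks are linear, percent spliced is 100 × (f − b) / (1 − b), where f and b are the spliced fractions of sample and genomic DNA.

If the unspliced signal saturates, process diluted in vitro transcribed spliced RNA as standards. Report copies per microgram as N × D / m − B, using interpolated copies N, cDNA dilution factor D, micrograms of RNA m, and genomic background B in matching units.

DTT-treated cells should be clearly positive, and IRE1-null cells should correct to about zero. Signals below the background mean plus three standard deviations are reported as "no splicing detected above background."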